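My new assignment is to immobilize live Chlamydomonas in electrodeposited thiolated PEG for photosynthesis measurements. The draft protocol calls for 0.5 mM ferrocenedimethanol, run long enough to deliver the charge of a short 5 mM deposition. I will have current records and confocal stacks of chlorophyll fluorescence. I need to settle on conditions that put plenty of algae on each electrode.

I can't assume that equal charge buys equal entrapment. With E. coli, 0.5 mM passes charge for two minutes while the cell-laden layer hardly grows. Whether algae share that problem is an open question, though 5 mM does trap them.

I'll start there and run 0.5 mM alongside it to the same charge, using one culture and a fixed settling time. After rinsing, I'll compare layer thickness and algal signal. If both agree, I'll keep the dilute recipe. If it does much worse, I'll raise the mediator concentration instead of prolonging the run.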